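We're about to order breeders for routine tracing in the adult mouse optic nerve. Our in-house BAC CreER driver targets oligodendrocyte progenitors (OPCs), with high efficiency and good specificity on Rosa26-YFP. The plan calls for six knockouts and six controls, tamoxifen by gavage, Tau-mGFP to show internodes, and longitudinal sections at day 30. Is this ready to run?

You have two familiar tools, but your validation doesn't cover their use together. Each reporter offers its own view of where a recombinase has acted, and cells that stay dark with one can be bright with another.

The cautionary example is the efficient Kang Pdgfrα-CreER. It too is specific on Rosa26-YFP, yet with Tau-mGFP it can label the CNS too extensively for single cells to be recognised, at day 7 or 30 and with as little as one dose. Support for this is modest, and the idea that neurons contribute is untested. Your driver may be fine, but if retinal axons lit up, they could obscure the very internodes you want.

Hold the cohorts until you have stained a small trial cross for GFP and PDGFRα at both times, alongside vehicle-treated and Cre-negative animals. You need distinct lineage cells. If the signal is everywhere, don't count on less tamoxifen. Pilot the less efficient Rivers Pdgfrα-CreERT2 for tracing, expecting some OPCs to be labeled as well as their descendants. Since deletion in about half of OPCs can mask a phenotype, confirm with Kang minus Tau-mGFP, giving EdU water (0.2 mg/mL) for about 24 days from day 7 and counting EdU-positive, CC1-positive oligodendrocytes.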